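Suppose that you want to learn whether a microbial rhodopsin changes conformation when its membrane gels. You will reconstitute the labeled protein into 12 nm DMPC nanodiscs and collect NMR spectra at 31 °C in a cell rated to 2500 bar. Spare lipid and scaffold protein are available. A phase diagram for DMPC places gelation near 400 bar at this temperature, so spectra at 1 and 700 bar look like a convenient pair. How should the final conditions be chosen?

The phase diagram describes DMPC alone, whereas these discs have a protein running through the bilayer. An embedded protein can delay gelation. With a small β-barrel in DMPC discs, the delay can reach several hundred bar, enough to leave a sample mostly fluid where the diagram predicts gel. The offset for this rhodopsin is unknown, so locate the transition before committing to 700 bar. You could otherwise compare two fluid samples and conclude that gelation has no effect.

Prepare loaded and empty discs with the same lipid and scaffold. Begin at ambient pressure and 31 °C, since both samples need to start fluid, which for DMPC means working above 25 °C. Raise the pressure in steps of 100 bar, wait 15 minutes at each step, and record a one-dimensional proton spectrum.

For each sample, plot the intensity of the acyl-chain protons against pressure. Gelation produces a sigmoidal drop, and its inflection is the midpoint of the transition. That inflection moves to higher pressure on warming. A smooth decline by itself is not enough to identify gelation.

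If you find no inflection, let the strength of the signals guide the next run. Repeat at a lower temperature if they stay strong throughout, and at a higher one if they are weak from the beginning. Settle on a temperature that puts the midpoint well inside the range of the cell.

Now compare the two samples at that temperature. If their midpoints agree, you can use the empty-disc value. If they differ, assign the phases from the discs that contain rhodopsin. Collect one protein spectrum on the fluid side of that drop and the other beyond its end, and describe the two conditions as mostly fluid and mostly gel.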